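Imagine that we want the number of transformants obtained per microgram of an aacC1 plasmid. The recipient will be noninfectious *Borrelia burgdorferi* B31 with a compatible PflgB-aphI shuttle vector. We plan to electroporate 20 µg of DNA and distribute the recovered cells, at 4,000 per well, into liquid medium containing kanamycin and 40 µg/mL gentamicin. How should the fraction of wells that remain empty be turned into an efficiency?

Let each well receive, on average, m transformants and b untransformed cells capable of growing under selection. With random seeding, the empty fraction is P = exp(−(m + b)). The familiar estimate, m = −ln P, therefore requires b to be essentially zero.

That requirement is in trouble here. This type of recipient grows in sparse liquid culture at 40 µg/mL gentamicin, and its minimum inhibitory concentration (MIC) is near 80, about fourfold above that of strains with unrelated markers. Thousands of recipients per well can leave no empty wells even when m is zero.

We thus need a dose that removes b while preserving m. Titrate twofold from 10 to 320 µg/mL against the recipient, its unmarked ancestor and an aacC1 strain, matching the selection's density, medium and duration. Keep 40 if it inhibits the recipient. Otherwise try at least max(80, MIC) µg/mL, which leaves room because B31 with aacC1 grows even at 640.

Report −ln P × wells seeded ÷ micrograms of DNA represented only if no-DNA wells stay empty and PCR confirms the candidates.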